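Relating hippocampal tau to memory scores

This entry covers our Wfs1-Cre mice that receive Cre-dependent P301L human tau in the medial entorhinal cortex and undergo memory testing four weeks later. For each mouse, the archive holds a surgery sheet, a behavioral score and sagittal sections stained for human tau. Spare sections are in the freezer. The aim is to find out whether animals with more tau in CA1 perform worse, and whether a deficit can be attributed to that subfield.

The hippocampal staining arises when entorhinal neurons make tau, carry it along their axons and pass it to other cells. Its destination depends on injection depth as well as on the Cre driver. At AP −4.85 and ML +3.45 mm, DV −3.3 gives CA1-selective spread, while DV −3.7 gives dentate spread with weaker CA1 labeling. A mouse with little CA1 tau may therefore have a different circuit affected, which makes a simple regression misleading.

1. Confirm the preparation. These expectations apply four weeks after 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. Other ages, volumes or serotypes need recalibration.

2. Trace both depths with a Cre-dependent reporter, co-staining for Wfs1 and reelin. Look for terminals in CA1 stratum lacunosum and the dentate molecular layer. This is necessary because the depth effect is thinly documented and has no established boundary.

3. Map every injection's center and ventral extent, and label it dorsal or ventral without seeing the hippocampus or the memory score. This is the most important step, because it identifies the likely pathway independently of the outcome.

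4. Count CA1 and dentate somata in serial sections from about 0.9 to 3.2 mm lateral. Accept cells with at least twice the signal of negative neurons in the same image, and divide by area so that the subfields are comparable.

5. Subtract dentate density from CA1 density to check each animal's route. Expect positive values dorsally and, less certainly, negative values ventrally.

6. Verify transfer, since CA1 expresses Wfs1 and could activate stray vector. Probe spare sections for transgene RNA, and confirm in separate mice that tau is largely entorhinal at one week.

7. Relate memory to tau within each placement class, without pooling. Base the CA1 conclusion on dorsal animals, because deficits in ventral animals could reflect dentate tau.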